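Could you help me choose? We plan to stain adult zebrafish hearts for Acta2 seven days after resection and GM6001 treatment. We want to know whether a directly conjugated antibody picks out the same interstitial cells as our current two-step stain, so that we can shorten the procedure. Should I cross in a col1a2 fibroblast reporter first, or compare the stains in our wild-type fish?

Acta2 in these hearts does make me pause, because a marker borrowed from another animal can light up cells other than those it is named for. The extra interstitial cells under GM6001 lack the col1a2 reporter, and the fibroblasts themselves activate without a detectable acta2 rise. Reading your counts as fibroblast activation would be wrong.

That error requires a claim about cell identity, though, and you're asking only whether two stains agree. The unidentified cells will probably be there, and they are perfectly good test objects. Learning their lineage couldn't turn agreement into disagreement.

Use the wild types. Compare the stains with your normal controls, and switch if they find the same Acta2-positive cells.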